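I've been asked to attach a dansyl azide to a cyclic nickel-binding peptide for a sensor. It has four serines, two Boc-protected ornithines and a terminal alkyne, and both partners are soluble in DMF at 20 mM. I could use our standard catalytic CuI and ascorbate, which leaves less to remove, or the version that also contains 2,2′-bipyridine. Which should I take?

Solubility is the common complaint with protected peptides, but I'll be at 8 mM, well within range. What gives me pause is that the substrate is built to grip a metal, and I'm relying on a little metal to turn it over. Catalysts held by their own substrates can stop working altogether.

The ring still offers hydroxyls and amides, and whatever accommodates nickel might accommodate copper. The simpler recipe could cost me a batch and return only alkyne.

I can't count on the Boc groups. Protected caspofungin can yield nothing without a ligand, probably because the rest of it sequesters copper. Findings vary among labs, and my peptide is different, so this is a suspicion to test. I'll choose bipyridine, guessing at 0.2 equivalents premixed with 0.2 of CuI, plus 0.4 of ascorbate and two of azide, under argon. I'll run a tiny ligand-free vial alongside, compare them by LC-MS at two hours, and scale up only after seeing the product mass.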